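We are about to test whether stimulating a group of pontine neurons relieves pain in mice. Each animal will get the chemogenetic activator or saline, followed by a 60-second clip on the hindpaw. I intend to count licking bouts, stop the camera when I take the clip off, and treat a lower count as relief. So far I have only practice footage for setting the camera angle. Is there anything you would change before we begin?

Time paw shaking as a main outcome, and leave the camera running. Stronger pain can shift a mouse from licking to shaking, so your count could label sensitization as relief.

Record seconds and bouts of both behaviors at baseline, during the clip, and for about five minutes afterward, checking that saline animals settle within that window. More shaking plus persistent licking after removal means a heightened response, even with fewer licking bouts during the pinch. Claim relief only if responding drops, no other pain behavior takes its place, and the mice move normally.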